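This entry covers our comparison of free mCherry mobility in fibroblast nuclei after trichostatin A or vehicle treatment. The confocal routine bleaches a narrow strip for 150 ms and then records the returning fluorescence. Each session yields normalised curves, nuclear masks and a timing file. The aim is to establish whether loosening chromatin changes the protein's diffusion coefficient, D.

A 150 ms bleach lets fast molecules exchange while any slow ones bleach deeply. A few percent can therefore shift a one-component D without the fast D changing.

1. Simulate the recorded bleach and delay, because ignoring them also lowers D.
2. Fit one component per treatment first, because labs disagree that a slow pool exists.
3. Check averaged early residuals, because the mismatch can be subtle.
4. Keep a slow pool only if it removes a reproducible mismatch, since extra parameters also fit noise.
5. Compare fast D and slow fraction separately, since either can change.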